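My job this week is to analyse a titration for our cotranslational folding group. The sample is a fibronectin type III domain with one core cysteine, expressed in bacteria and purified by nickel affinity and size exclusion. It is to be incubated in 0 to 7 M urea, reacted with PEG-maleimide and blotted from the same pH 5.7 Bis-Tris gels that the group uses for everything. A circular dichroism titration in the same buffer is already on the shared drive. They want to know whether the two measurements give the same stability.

The usual way to read this blot is to draw two straight rows of boxes, and its weakness is that it assumes each species runs at one height in all lanes. That can fail for stalled ribosome complexes on these gels, because peptidyl-tRNA may run ahead after exposure to intermediate urea. With those samples I would map the bands without label and see whether RNase A levelled them.

But that behaviour needs an attached tRNA, and my sample is a purified domain. Sharing a gel recipe with the ribosome work does not give it the same problem. I can use straight rows and leave out the digests. If a band did turn up out of place, I would look at the gel or suspect real proteolysis.

So this is my plan.

1. I will equilibrate the samples for at least two hours at 10 °C, and make sure that the circular dichroism data were collected at that temperature too.
2. I will add PEG-maleimide to 2 mM, wait ten minutes and stop the reaction with excess DTT.
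3. I will choose an exposure in the linear range, set one box height for the modified protein and one for the unmodified protein, and subtract background.
4. For each lane I will work out f = labelled/(labelled + unlabelled).
5. I will fit f = a + bK/(1 + K), using K = exp[m([urea] − C)/RT]. Here a is the labelling of the folded state, b is the rise, C is the midpoint and m is the dependence on urea. The cutoff near 3 M exists because ribosomes dissociate, so I can keep all my points and let m vary if both baselines are defined.
6. I will compare C, m and the unfolding free energy mC with the spectroscopic values.

Agreement within error would support using this cysteine as a reporter of folding. A mismatch would send me back to the labelling conditions and the blot's linearity.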